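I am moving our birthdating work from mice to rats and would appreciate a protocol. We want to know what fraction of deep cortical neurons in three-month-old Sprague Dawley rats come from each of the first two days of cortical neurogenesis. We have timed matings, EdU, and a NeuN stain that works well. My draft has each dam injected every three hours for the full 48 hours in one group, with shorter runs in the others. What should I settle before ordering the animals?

Settle which schedule lets the dams deliver and rear their pups. Closely spaced injections make sense for S-phase coverage, but they can eliminate the animals you need at three months. The available guidance comes from ICR mice at one dose, so treat it only as a starting point for rats.

1. Choose dams from a stock with good maternal behavior, and introduce any transgene through the sire.
2. Drop the 48-hour course. Label each 24-hour window in different mothers.
3. Pilot each window separately, with the dose agreed with your veterinarian. The mouse starting point is four intraperitoneal injections of 15 mg/kg, six hours apart, such as noon, 18:00, midnight, and 06:00. Choose the days from rat developmental timing.
4. Do not let success on one day vouch for the next. In mice, six such doses four hours apart cost about 40% of pups at E10.5–E11.5 and nearly all at E11.5–E12.5, where the four-dose course allows survival at an unmeasured rate.
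5. Follow the pilots through birth and nursing, recording stillbirths and abandonment. A normal-looking pregnancy is not enough.
6. If losses are heavy, use fewer injections with longer gaps. Reducing the dose alone is untested, because repeated handling may be part of the cause.
7. Once pups survive, compare labeled subplate density at birth with a single-injection control. A roughly fivefold gain is the mouse benchmark, and yours may differ.
8. In adults, divide the number of cells positive for both EdU and NeuN by the total NeuN-positive count in your target layer. Sample several rostrocaudal levels, since one level can misrepresent the cortex.
9. Interpret the sum of the windows cautiously. Dividing progenitors hand on their label, so the windows can overlap, and a high total does not prove that nothing was missed.

For any litters collected before birth, perinatal loss no longer restricts the timetable, although tissue toxicity still matters.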